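Can a signal stand still while the molecules behind it change dramatically? Take an antibody that binds a protein bearing either one or two phosphates. A drug strips off one, so the double form falls and the single form rises. The blot may barely change, and the cells look resistant. Whenever a readout adds together opposing contributions, real movement can vanish.

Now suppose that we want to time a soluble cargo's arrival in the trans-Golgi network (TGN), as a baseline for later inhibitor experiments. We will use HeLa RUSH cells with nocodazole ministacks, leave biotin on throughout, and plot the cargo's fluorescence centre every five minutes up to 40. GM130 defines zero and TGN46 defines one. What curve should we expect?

That centre adds opposing contributions too. Cargo entering the TGN pulls it forward, cargo entering the first cisterna pulls it back, and fluorescence, like our antibody, counts both. Put 70% at one and 30% at zero, and you read 0.7. So the curve may flatten around the trans-Golgi at 25–40 minutes, probably because the ER keeps supplying cargo. You might decide that it never visits the TGN when much is already there.

Some labs see this and others don't, so test it. Carry the chase on to about 60 minutes, longer if the ER hasn't emptied, and look for overlap with TGN46. Examine the plateau by immunogold electron microscopy, where a mixture should show two peaks. And before anyone says bypass, add a site for the mainly TGN protease furin and ask whether the secreted cargo comes out cut.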